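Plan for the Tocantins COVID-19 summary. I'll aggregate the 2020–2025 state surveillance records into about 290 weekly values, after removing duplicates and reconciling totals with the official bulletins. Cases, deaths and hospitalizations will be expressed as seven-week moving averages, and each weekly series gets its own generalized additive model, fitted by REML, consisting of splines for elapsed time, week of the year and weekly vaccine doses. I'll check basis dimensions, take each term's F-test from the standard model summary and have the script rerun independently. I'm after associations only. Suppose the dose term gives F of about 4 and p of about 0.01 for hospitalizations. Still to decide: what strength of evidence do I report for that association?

Let's draw two neighbouring points in the hospitalization series. Each averages seven weeks, and six of those weeks are shared. Even if the original weekly errors were independent, we have now given them a correlation of about 6/7 at lag one, 5/7 at lag two, and so on. Epidemic waves will probably add persistence of their own. The standard F-test nevertheless treats our 290 values as having independent errors.

How much does that matter? For a slowly changing predictor such as vaccine doses, averaging shrinks the residual scatter while barely improving the real precision of the estimate. We could be understating its variance by something approaching sevenfold, or its standard error by roughly 2.6-fold, as though we had about 40 independent observations. An F of 4 with p near 0.01 suggests around three degrees of freedom, for which the 5% threshold is about 2.6. So a variance understatement of only 1.5-fold removes the significance, and the likely one would bring F to roughly 1 or below.

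Could the time spline rescue us by absorbing the correlation? It can absorb some, but REML assuming independence tends to mistake smooth noise for signal, making the curves too wiggly and the residual variance smaller still. Checking basis dimensions and rerunning the script won't repair that, and a claim of association still needs valid uncertainty.

We should therefore report that this fit provides no reliable evidence of a dose association, which doesn't establish that none exists. The p of 0.01 is overconfident and will probably not survive correction. To get a reportable result, we refit the unsmoothed weekly counts with a negative binomial model that allows for serial correlation, check the residual autocorrelation, and give the dose curve with its interval. We keep the moving averages for the figures.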